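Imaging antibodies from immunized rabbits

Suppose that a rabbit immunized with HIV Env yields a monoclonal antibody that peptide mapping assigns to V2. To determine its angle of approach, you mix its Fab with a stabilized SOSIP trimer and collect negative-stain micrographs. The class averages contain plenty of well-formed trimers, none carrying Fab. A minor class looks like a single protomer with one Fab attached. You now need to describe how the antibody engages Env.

These images do not establish that the Fab breaks trimers apart. Neighboring protomers in a closed trimer block some V2 surfaces that a free protomer exposes. Those surfaces also become accessible in the occluded-open state, where the protomers rotate outward but remain assembled, with V1V2 still covering V3. Because the N156 glycan helps stabilize the apex, removing it can take intact complexes from undetectable to readily visible.

Begin with neutralization. Improvement upon N156 loss, sometimes approaching a hundredfold, is the main reason to proceed. Strand C dependence and potent tier 1 but weak tier 2 activity add support. Next, reconstruct the Fab-protomer class and superimpose it on closed and occluded-open models. Clashes confined to the closed model argue for a more open antigen.

Make a soluble N156Q trimer, preserving its other stabilization and N160, whose loss can weaken binding. Test PGT145 binding before choosing that affinity column, since some N156 mutants bind it poorly and form more non-native particles. If binding is weak, consider 2G12, provided your Env binds it. Follow either column with size exclusion, and confirm intact trimers by EM before adding Fab.

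Start with 10 µg of trimer and 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain. Compare the map with both models, checking that the protomer reconstruction fits with the same epitope and angle. Image the matched parent with Fab to test the glycan's role, and the mutant alone to detect spontaneous opening. Bound structures cannot distinguish captured from induced opening.

Support comes from a few macaque Fabs at low resolution, with strain as a confounder. If your attempt fails, try another Env background and repeat the quality checks. Do not expect rescue of canonical apex broadly neutralizing antibodies, which prefer closed trimers and usually require N156.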